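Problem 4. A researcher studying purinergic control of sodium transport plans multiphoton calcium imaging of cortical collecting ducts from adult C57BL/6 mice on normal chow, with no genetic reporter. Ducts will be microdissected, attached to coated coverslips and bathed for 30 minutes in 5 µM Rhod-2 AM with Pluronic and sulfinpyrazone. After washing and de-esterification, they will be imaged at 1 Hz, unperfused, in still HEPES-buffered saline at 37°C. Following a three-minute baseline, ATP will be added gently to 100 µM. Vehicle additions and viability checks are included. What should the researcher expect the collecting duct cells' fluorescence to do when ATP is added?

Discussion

Start with the signalling pathway. Mouse cortical collecting duct cells express P2Y receptors, notably P2Y2, which activate phospholipase C and release stored calcium through IP3. An unperfused duct usually has a collapsed lumen, so bath ATP may reach the apical surface poorly. However, basolateral receptors also respond, and the basement membrane is little obstacle to a molecule this small.

Next, compare the dose with possible losses. Half-maximal responses require roughly micromolar to low tens of micromolar ATP, so 100 µM is ample. A millilitre of bath holds 100 nmol, far more than the ectonucleotidases on a few nanolitres of tissue could remove during the response. Diffusion across 100 µm of still saline takes on the order of ten seconds, which may soften the onset without preventing it.

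Then ask whether an unstirred preparation at 37°C becomes hypoxic. Oxygen crosses a tubule of 20 µm radius in a fraction of a second, and an isolated duct draws on a comparatively enormous volume of air-equilibrated saline. The oxygen shortage that affects thick kidney slices is therefore unlikely here.

Finally, consider the indicator. Rhod-2 has a dissociation constant near 0.6 µM, so a calcium rise from about 0.1 µM to 0.3–0.6 µM increases its occupancy from roughly 14% to 33–50%. Its cationic ester partly accumulates in mitochondria, and intercalated cells may load more brightly than principal cells. These features can alter the amplitude and prolong the decay, but should not reverse the signal, because mitochondria also take up calcium during such a response. Sulfinpyrazone helps retain the cytosolic dye.

The researcher can thus expect, with high confidence, that fluorescence will increase after ATP arrives, peak within seconds to a few tens of seconds, and decline over the next minute or several towards baseline or a lower plateau. Responses will vary among cells, vehicle should produce little change, and sampling at 1 Hz will capture the transient adequately. The experiment can proceed as described.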